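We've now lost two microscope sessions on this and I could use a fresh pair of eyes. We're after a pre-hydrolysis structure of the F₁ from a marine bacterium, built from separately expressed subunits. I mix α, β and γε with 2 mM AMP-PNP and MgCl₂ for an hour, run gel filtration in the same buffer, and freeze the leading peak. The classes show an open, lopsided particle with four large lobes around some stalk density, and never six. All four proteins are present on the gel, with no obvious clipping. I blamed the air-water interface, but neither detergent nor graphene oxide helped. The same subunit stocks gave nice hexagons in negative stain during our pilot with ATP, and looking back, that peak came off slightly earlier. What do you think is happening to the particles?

They're probably α₂β₂γε complexes. Four lobes and later elution point to a problem before freezing. Adding the last αβ pair can fail with AMP-PNP even when assembly needs only nucleotide binding, while ADP or ATPγS can give full rings. This may not hold for every F₁, so check yours.

- Assemble with 2 mM MgATP as in the pilot, alongside MgADP, MgATPγS and an AMP-PNP control. Compare by gel filtration or mass photometry, expecting incomplete rings to be roughly 110 kDa lighter.
- If ATPγS gives full rings, keep it in the buffer and freeze promptly, as it hydrolyses slowly.
- Otherwise, purify the ATP-assembled complex into 2 mM MgAMP-PNP, since rings can dissociate without nucleotide. Either way, check for hexagons by negative stain before booking again.
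- If it falls apart after exchange, shorten the exposure by adding AMP-PNP just before freezing, or fall back on plunging within seconds of adding MgATP and classifying the states.

ADP may persist from assembly, so check each catalytic site's density before calling the structure pre-hydrolysis.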